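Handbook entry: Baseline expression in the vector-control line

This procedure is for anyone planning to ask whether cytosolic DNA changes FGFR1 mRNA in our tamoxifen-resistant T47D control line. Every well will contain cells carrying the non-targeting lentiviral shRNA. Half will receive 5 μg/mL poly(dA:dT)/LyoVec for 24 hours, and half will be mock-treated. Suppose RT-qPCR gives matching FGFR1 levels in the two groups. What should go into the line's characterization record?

1. Identify the hairpin, because it determines whether there is any silencing to lose. This treatment brings FGFR1 mRNA partly back in tamoxifen-resistant T47D cells carrying an FGFR1 hairpin, and fully back in their MCF7 counterparts. An experiment that relies on that knockdown must measure it in the stimulated samples. Here, all wells carry a non-targeting hairpin, so the ordinary two-group comparison answers the question.

2. Harvest both groups together and process them identically, so that handling does not create a difference.

3. Subtract the reference gene's Ct from the FGFR1 Ct for each sample. This gives ΔCt and corrects for RNA input.

4. Subtract the mean mock ΔCt from the mean stimulated ΔCt to obtain ΔΔCt. Calculate fold change as 2^(−ΔΔCt), and give its confidence interval across independent cultures to show the precision.

5. Take a fold change close to one at face value. The rise seen in silenced cells is absent from control-shRNA cells, whatever causes it. Record FGFR1 mRNA as unchanged in this control line at this dose and time.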